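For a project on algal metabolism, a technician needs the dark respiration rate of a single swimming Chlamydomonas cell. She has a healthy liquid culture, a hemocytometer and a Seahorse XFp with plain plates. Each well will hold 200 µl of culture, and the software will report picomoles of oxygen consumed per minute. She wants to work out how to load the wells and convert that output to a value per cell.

Dividing by every cell loaded is customary, but it includes swimmers the sensor never measures. At concentration c per µl, the temporary 2 µl chamber encloses 2c cells. If each consumes q, the reading is R = 2cq, so q = R/(2c). Using 200c makes q 100 times too small.

Signal thus depends on concentration, so load densely and obtain c by mixing and counting after the run. Unattached mouse sperm need roughly eight million per well, but algae require separate titration. Check that they stay evenly dispersed and that mixing restores oxygen between readings.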